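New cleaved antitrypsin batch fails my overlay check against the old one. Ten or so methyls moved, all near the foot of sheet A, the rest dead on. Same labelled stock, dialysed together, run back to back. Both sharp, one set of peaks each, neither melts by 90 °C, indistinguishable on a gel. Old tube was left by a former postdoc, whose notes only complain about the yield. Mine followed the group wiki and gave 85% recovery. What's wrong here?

Probably nothing is wrong with either batch, and they were cut at different positions in the reactive loop. Insertion carries the new end of the loop to the foot of sheet A, so a few residues' difference would move just those methyls, with both forms hyperstable and alike on a gel.

The yield is a clue. Proteases that attack Met358, such as chymotrypsin or elastase, lose much of the antitrypsin as covalent complex. Your 85% suggests one that escapes trapping, such as Glu-C cutting after Glu354, which leaves the inserted strand four residues short. Check which the wiki uses.

Run intact LC-MS on a few micrograms from each tube, with uncut stock to calibrate the labelling. That separates the possibilities, likeliest first:

1. If the cleavage sites differ, the large and small fragments change mass in opposite directions. Unlabelled, the C-terminal peptide is about 4.13 kDa for a cut after Met358 and 4.55 kDa after Glu354. Standardise on the protease that suits your comparison, as below.

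2. If one batch was trimmed after cleavage, during digestion or storage, one fragment loses mass without the other gaining it. Retire the old tube if that's the one affected. If it's yours, shorten the digest, then inhibit and remove the protease promptly.

3. If the old sample has been chemically modified, look for additions of 16 Da from oxidation of the loop methionines. This is less likely, because it's usually partial and would double the peaks. Fresh material is the fix.

If MS is slow to arrange or ambiguous, treat some stock overnight at 37 °C with one chymotrypsin per 1.5 antitrypsin molecules, stop with PMSF, purify the free cleaved form and overlay it. Recovering both the old spectrum and the poor yield would be persuasive.

For comparisons with polymers, I'd use the chymotrypsin product despite the yield. Its full-length strand matches the polymer's, whereas the shorter one gives shifts you could mistake for subunit contacts. Provided yours shows a single clean cut, it's still fine for assignment or telling native from inserted protein. Write the protease and site on the tube. Keep the old one for transferring assignments, and treat those ten methyls cautiously in later comparisons, since they depend on how the standard was made.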